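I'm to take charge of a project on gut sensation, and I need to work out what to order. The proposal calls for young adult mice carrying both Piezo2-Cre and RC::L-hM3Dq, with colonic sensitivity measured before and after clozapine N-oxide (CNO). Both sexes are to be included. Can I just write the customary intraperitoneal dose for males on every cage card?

I can't, because the customary 1–3 mg/kg kills females of this cross despite sparing males. Cutting it tenfold would still leave them laboring to breathe, as would spinal delivery.

So I need Piezo2-Cre mice without the hM3Dq allele, plus retrograde AAV-hSyn-DIO-hM3Dq-mCherry to inject into the colon wall. Two months later, I can give 2 mg/kg CNO while watching respiration. That avoids the breathing trouble, though only males become detectably more sensitive. I couldn't rule out a small female effect from a flat trace. I'll order the virus, keep males as positive controls, verify female expression and test the sex-by-treatment interaction.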